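When does a good start justify assuming a good finish?

Fly larvae with weakened production of moulting hormone can manage one moult on extra cholesterol, probably by using leftover enzyme activity. Scored then, they appear rescued, although they go on to stall as undersized larvae.

Mosquitoes with malaria cysts in the gut seem bound to become infectious. At high temperatures, however, many of those infections never arrive in the salivary glands, and gut dissections greatly overstate the number that do.

In both, the score is taken before the harder requirement has been met.

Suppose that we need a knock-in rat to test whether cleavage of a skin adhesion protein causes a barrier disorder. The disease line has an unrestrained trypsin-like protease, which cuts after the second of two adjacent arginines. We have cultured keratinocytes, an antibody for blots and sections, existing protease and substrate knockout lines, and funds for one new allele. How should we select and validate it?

Normal expression, location and dimerization would be our first moult or gut cyst, with watertight skin still to be achieved. A defective allele could pass them all, mimic the disorder and conceal a rescue. For one mouse adhesion protein, replacing both basic residues with alanine produces such a null-like animal, for uncertain reasons, while one substitution already stops most excess cutting. The rat protein may differ, so proceed as follows.

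1. Change only the P1 arginine, directly before the cut, to glutamine.
2. Use keratinocytes to eliminate bad candidates, without treating a pass as proof of function.
3. Blot cleaved and intact protein from skin on the disease background. Alter the neighbor only if substantial cutting remains.
4. Compare otherwise normal homozygotes with wild-type, protease-null and substrate-null rats for survival, histology and water loss through the skin.
5. Discard an allele that resembles the substrate null. Otherwise, score rescue before its own defects develop.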